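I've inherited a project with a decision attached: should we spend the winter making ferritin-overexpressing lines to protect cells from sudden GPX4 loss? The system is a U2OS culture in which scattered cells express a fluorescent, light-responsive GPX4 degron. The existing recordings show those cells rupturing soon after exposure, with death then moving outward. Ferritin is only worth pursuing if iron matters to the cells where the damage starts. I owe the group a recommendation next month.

Above all, I must test the starting cells with a chelator that gets inside them, so I'll use 100 µM 2,2′-bipyridyl. Deferoxamine would be my reflex, but it mostly binds iron in the medium. With a trigger this fast, it can halt the outward movement while the starting cells die as usual, and a head start of several hours doesn't reliably change that. I might cancel a sound project on that basis.

My stock will be 15.6 mg/mL in DMSO, which is 100 mM. A thousandfold dilution gives the working dose, so control wells get 0.1% DMSO. I'll dose 30–60 minutes ahead, a sensible but unoptimized interval, and never wash it out. First I'll watch treated cells without activating light. If they suffer, I'll reduce the dose or record for less time.

The fluorescent tag is destroyed along with GPX4, so I need a map of expressing cells before exposure. From that I'll plot percent death over time for expressing cells and for nonexpressing neighbors, then compare areas under the curves across treatments. Lumping them together could make protected neighbors pass for a partial rescue.

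Separate wells will get 100 µM deferoxamine to ask whether spread needs extracellular iron. They will also show me whether the chelators really differ in U2OS cells. The evidence is slim, labs disagree, and the iron's whereabouts are only deduced from permeability.

Because bipyridyl grabs other metals too, I want matching protection from 3–5 µM ferrostatin-1. That goes in before the light, or it may save only neighbors. I'll also confirm that GPX4 is still lost during chelation, and expose a construct without the degron to gauge phototoxicity.

If bipyridyl saves the starting cells and the controls hold, I'll recommend trying ferritin, whatever deferoxamine does.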